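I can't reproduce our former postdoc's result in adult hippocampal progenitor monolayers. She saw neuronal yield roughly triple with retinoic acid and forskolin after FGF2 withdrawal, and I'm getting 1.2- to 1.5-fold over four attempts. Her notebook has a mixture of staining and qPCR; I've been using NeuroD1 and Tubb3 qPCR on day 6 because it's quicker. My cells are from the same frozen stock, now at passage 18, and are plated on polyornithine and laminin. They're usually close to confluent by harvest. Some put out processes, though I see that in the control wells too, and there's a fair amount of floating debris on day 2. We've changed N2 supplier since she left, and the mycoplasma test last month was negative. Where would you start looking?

I'd start with the readout, because her threefold yield may have been a cell count. NeuroD1 is transient and Tubb3 is also expressed in progenitors, so day 6 qPCR can understate the effect. Check her notebook, then stain your next run for Tuj1 or Map2 and count neurons as a percentage of nuclei.

If counts are low too, suspect passage and density. Compare your cells with the earliest vial available, at your usual density and a third of it. Use fresh, light-protected retinoic acid at her doses (typically 1 µM, with 5 µM forskolin).

If early cells also fail, test the old N2 alongside. Some day 2 death is normal after FGF2 withdrawal. Compare control percentages with hers too, since more spontaneous differentiation shrinks the fold change.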